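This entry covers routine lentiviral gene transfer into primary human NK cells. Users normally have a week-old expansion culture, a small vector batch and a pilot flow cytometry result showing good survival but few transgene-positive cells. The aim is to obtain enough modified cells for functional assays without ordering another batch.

Such results commonly arise because ordinary medium, at about 0.8 cP, is thinner than is best for transduction. Increasing the dose compensates inefficiently.

1. Use BaEV-enveloped vector titred on NK cells. VSV-G barely benefits from this procedure because its receptor is scarce.
2. Calibrate 3% methylcellulose (approximately 56 kDa, in basal medium), since grades vary. Measure capillary flow times for 0.1–0.8% dilutions at 37°C. Calculate cP ≈ 0.69 × sample time / water time, then interpolate log viscosity against concentration.
3. **Bring the complete mixture to 3 cP.** This typically improves transduction fivefold or more, and further thickening reduces the gain. Stock volume equals total volume × required concentration / 3%.
4. Plate 100,000 cells per 200 µL, including vector and 100 U/mL IL-2. Skip enhancers, which bring no extra benefit.
5. Wash with warm medium at 24 hours, because longer exposure adds nothing.
6. Assess expression, live counts and killing around day nine, after pseudotransduction subsides. Include donor-matched unthickened controls, since supporting evidence is limited to small cultures.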